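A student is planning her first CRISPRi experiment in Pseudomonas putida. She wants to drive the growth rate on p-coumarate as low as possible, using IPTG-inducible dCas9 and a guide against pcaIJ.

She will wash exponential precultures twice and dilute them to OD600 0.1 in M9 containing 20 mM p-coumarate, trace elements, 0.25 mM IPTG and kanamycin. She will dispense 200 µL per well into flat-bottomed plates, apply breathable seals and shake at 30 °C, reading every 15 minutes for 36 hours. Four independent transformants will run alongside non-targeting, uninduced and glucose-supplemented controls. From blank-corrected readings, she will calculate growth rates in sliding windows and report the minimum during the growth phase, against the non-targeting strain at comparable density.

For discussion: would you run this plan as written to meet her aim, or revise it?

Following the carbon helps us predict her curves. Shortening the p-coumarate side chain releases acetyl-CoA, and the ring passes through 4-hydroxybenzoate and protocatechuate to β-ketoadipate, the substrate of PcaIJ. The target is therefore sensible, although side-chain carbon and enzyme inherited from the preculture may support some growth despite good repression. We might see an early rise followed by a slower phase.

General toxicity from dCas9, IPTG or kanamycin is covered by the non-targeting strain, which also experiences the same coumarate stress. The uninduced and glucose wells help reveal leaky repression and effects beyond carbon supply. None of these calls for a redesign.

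Her aim is the lowest rate, though, so we should ask whether having IPTG present from inoculation delivers it. Repression would begin while cells are adapting to their only carbon source, whose full use requires the target. That could favour weakly repressed cells, although an early start also means less enzyme to dilute. Reasoning cannot settle the balance. Measurements in this system indicate that inducing after growth on p-coumarate is established can give a nearly twofold lower minimum rate. The cause is uncertain, and the evidence is limited to this target.

The advantage needs about three doublings to remain, because induction near the plateau leaves too little growth to dilute existing PcaIJ. It may not apply to a target that does not affect growth, or to someone seeking the longest lag. She is blocking use of the sole substrate and measuring minimum rate, so her plan does risk falling short.

I would have her dispense 180 µL without IPTG and add 20 µL of 2.5 mM stock as soon as exponential growth appears, with more than an eightfold rise in blank-corrected OD still available. Non-targeting wells get the same addition and uninduced wells get water. She should keep some wells induced at inoculation for comparison, and expect the deepest slowdown roughly seven hours after the later addition.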